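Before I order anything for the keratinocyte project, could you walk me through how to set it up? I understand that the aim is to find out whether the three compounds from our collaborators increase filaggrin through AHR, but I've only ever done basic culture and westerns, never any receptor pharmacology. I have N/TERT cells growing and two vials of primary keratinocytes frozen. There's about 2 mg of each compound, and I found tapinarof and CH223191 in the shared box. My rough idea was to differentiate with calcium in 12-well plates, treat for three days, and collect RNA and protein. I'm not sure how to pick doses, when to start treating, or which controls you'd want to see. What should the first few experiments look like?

Start by finding doses that activate AHR. Make 10 mM DMSO stocks and treat N/TERTs with 0.1, 1 and 10 µM, alongside vehicle and 1 µM tapinarof, keeping DMSO at 0.2% throughout. Measure CYP1A1 by qPCR at 6 and 24 hours, and viability at 72.

Next, take each compound's best nontoxic dose into your 12-well design. At confluence, add compounds and 1.2 mM calcium, refreshing every two days. Run every treatment, including controls, with and without 10 µM CH223191, added an hour earlier. Collect FLG RNA on day three and protein around day five, in three independent experiments. Use urea/SDS lysis and a gradient gel, since profilaggrin is huge and poorly soluble.

CH223191 can miss some ligands even in large excess. This may vary between systems, so check that it blocks each compound's CYP1A1 induction. If it doesn't, persistent filaggrin induction won't rule out AHR. Either way, confirm with AHR siRNA, then repeat in primaries. Order the siRNA, qPCR supplies and filaggrin antibody.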